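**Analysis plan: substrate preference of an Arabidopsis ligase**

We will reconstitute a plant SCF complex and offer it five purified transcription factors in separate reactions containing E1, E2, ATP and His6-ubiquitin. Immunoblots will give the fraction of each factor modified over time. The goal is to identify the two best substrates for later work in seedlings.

Replace the tagged ubiquitin with untagged ubiquitin before ranking these factors. His6-ubiquitin can disguise a good substrate: SCF-Fbxw5 modifies MCAK weakly with it and much faster without the tag. The effect is not established for this plant ligase, but running both forms at equal concentrations on the weak factors and a strong one would check for it. Keep the E2 constant, sample at matched times before each plateau, include no-ligase controls and blot for each factor. We will choose the seedling candidates from the untagged reactions.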